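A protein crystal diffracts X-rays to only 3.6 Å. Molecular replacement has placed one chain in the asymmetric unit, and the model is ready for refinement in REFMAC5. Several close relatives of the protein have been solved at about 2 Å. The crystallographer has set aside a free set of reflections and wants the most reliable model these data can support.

**1. Riding hydrogens add no parameters. Should they be included?**

No. Set MAKE HYDROGEN NO. In REFMAC5 at resolutions worse than 3 Å, they usually raise R free by about half a percentage point. The cause is unknown and other versions may differ, so check with paired runs if you want them for relieving clashes.

**2. Do weak data call for a small fixed X-ray weight?**

Keep automatic weighting. A fixed weight looks cautious but usually gives a slightly worse R free, and resolution does not tell you which value to choose.

**3. How should the related structures be used?**

Generate ProSMART restraints from homologues with at least 75% identity and coverage. Run 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2, without jelly-body restraints. Refine the output for 20 cycles with only jelly-body restraints, at sigma 0.01, in their place. The first run pulls the model towards the homologues and the second relaxes it into the data, which tends to work better than applying both together.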